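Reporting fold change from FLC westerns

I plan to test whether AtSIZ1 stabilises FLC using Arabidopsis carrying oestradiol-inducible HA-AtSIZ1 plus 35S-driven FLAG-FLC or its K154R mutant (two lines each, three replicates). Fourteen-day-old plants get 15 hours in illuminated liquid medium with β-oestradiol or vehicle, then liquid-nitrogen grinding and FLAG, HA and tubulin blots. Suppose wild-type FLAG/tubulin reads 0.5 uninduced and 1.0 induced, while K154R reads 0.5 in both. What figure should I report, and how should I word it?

Divide induced by uninduced within each line: wild type gives 1.0/0.5 = 2.0, and K154R gives 0.5/0.5 = 1.0.

More protein could reflect more transcript if induction boosted the 35S transgene. However, K154R has the same promoter and receives the same treatment, so a general effect on 35S transcription should raise it too. It stays flat. A transcriptional explanation would have to single out both wild-type lines over both mutant lines, which is unlikely for constructs differing at one codon. With the HA blots confirming comparable induction, the pattern points to an effect on the protein. These blots measure abundance, so the figure is not a change in half-life.

Report a twofold increase, with the spread across replicates for each line: "Induction of HA-AtSIZ1 for 15 h increased tubulin-normalised FLAG-FLC 2.0-fold relative to vehicle, whereas FLAG-FLC(K154R) was unchanged (1.0-fold; two lines each, three replicates), consistent with AtSIZ1 stabilising FLC in a Lys154-dependent manner."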